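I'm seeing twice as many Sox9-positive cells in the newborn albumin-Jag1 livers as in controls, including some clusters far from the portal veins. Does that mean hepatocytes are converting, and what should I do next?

Possibly, but Sox9 alone doesn't show conversion. My best bet is that Jag1 is steering hepatoblasts towards a biliary fate, since albumin regulatory elements become active in fetal liver and ducts are still forming at birth. Alternatively, hepatocytes may have switched on Sox9, a Notch target, without changing identity. Existing biliary cells could also have proliferated, though that explains distant clusters less well.

First, co-stain Sox9 with HNF4α and CK19. Cells that retain HNF4α and lack CK19 suggest Sox9 induction or a partial shift. Strong CK19, loss of HNF4α and lumen formation support biliary differentiation. Follow the clusters through serial sections with αSMA to mark portal mesenchyme, because a small portal branch may lie just outside the plane.

Add Jag1 and Hes1 to see whether clusters adjoin ligand-expressing cells, and Ki67 to assess proliferation. Count periportal and distant cells separately in about four to six pups per genotype from several litters, treating each pup as one replicate. Looking at E16.5 and three weeks will show whether clusters arise during specification and whether they persist.

Proving conversion takes lineage tracing. Give low-dose AAV8-TBG-Cre to weaned transgenics carrying a Cre reporter, confirm that only hepatocytes are initially labelled, and look for labelled CK19-positive cells weeks later. This tests conversion after weaning only. Avoid Alb-Cre for tracing, because it also labels normal ducts through hepatoblasts.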